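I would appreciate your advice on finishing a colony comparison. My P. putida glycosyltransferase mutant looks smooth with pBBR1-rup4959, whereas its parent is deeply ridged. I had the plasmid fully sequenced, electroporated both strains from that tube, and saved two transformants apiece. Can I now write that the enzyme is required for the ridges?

Your sequence predates the electroporation, which is the step reported to rearrange this construct. How often that happens is unknown, but a disabled cyclase would also explain smoothness. Resequence the plasmid from both smooth clones. Grow them without antibiotic until cured, verifying by extraction, then deliver the original through triparental mating with an E. coli donor and pRK600 helper, a route that reportedly preserves it. Inspect at least 50 exconjugants alongside wild-type controls after two days at 30°C. If ridges return throughout, suspect the old plasmid. If smoothness holds, complement before making your claim.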